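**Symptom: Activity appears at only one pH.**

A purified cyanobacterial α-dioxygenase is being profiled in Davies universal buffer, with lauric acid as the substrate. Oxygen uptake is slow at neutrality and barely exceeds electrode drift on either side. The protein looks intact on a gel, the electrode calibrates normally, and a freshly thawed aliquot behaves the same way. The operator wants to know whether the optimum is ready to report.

**Likely cause:** The mixture may be creating the peak. It contains phosphate, which can suppress these enzymes, and inhibition that varies with pH survives normalization.

**Remedy:** Repeat the profile in individual 0.1 M buffers, choosing acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Do not substitute PIPES, HEPES or MOPS, which may also inhibit. Because few homologues have been characterized, compare Davies directly with Tris at pH 7, and Tris with glycine at pH 9. Unequal rates at equal pH implicate the buffer. Report a sharp optimum only if a second buffer reproduces it.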